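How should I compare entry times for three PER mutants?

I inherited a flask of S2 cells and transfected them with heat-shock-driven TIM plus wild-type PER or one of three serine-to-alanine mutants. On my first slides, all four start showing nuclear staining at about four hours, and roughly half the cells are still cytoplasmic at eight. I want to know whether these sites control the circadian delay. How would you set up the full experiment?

Best answer: First find out whether your cells are setting the pace. TIM carries PER into the nucleus using importin α1, and some S2 sublines seem to have too little. That bottleneck could make different mutants look equally slow. Extra importin does not appear to alter period in flies, so your lag need not be circadian.

1. Run the decisive pilot: wild-type PER and TIM with either importin α1 or empty vector. Earlier or fuller entry with importin indicates limiting capacity. Also immunoblot for endogenous importin α1.
2. If capacity is limiting, give each inducible PER/TIM pair a fixed amount of constitutively expressed importin α1. It must be full length, since removing the importin-β-binding domain tightens TIM binding but impairs transport. Keep matched unsupplemented wells, because excess could conceal a mild defect.
3. Add controls. PER plus importin without TIM should remain cytoplasmic. TIM plus importin without PER may stain uniformly in up to half the cells. TIM with a mutated nuclear localization signal should keep both proteins out despite supplementation.
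4. About two days after transfection, heat-shock for 30 minutes at 37°C. Fix at 0, 1, 2, 3, 4, 6 and 8 hours, since supplemented entry can start early.
5. Score at least 100 cells per condition blind, as cytoplasmic, uniform or nuclear. Compare onset and plateau within the same subline.
6. If unaided entry proves efficient, you may not need supplementation. Confirm dependence by knocking down importin α1, which should leave PER and TIM cytoplasmic and CLOCK nuclear.

If importin shortens the lag, report that import capacity contributes to it. Evidence for subline shortages is thin and largely indirect, which is why your own pilot matters. A real timing step also remains possible, because phosphorylation regulates entry and efficiently importing cells can still lag for hours. Check any clock conclusion in pacemaker neurons.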